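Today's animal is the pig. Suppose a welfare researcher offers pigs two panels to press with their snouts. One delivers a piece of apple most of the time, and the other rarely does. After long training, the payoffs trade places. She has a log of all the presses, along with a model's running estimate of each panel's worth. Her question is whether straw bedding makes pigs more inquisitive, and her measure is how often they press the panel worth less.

Now imagine a pig with no curiosity whatever. Its values update promptly, but its snout keeps going to the familiar panel. By her measure, it is a great explorer. Could she wait until the values have caught up? They already have, and the habit may run for dozens more presses.

So give habit its own term. Each panel gets a trace, H, starting at zero. After every press, update H ← H + η(c − H), where c is one for the pressed panel and zero for the other. Fit the entire record with P(old) = logistic(βΔQ + κΔH), where Q is value and differences are old favourite minus alternative. Estimate η, because remembering just the last press misses slow habits.

Lower β means more randomness, and higher κ means stronger habit. Ask whether letting bedding change β, κ or the learning rate best predicts held-out data.

This separation isn't guaranteed. Simulate pigs differing only in κ, then only in β. If she can't recover which was which, she must report both explanations.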